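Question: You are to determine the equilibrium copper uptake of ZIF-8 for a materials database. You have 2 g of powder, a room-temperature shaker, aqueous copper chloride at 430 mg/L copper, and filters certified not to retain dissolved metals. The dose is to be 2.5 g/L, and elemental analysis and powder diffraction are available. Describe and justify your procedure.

Model answer: Loss of copper to the filters would mimic uptake, but their certification answers that concern.

The harder matter is deciding when to stop, given a sorbent that may react with its surroundings. If capture is fast and structural change slower, the amount held can pass through a maximum, whose flat top resembles equilibrium.

For ZIF-8, stopping when copper first ceases to fall could put an inflated capacity in the database. Its uptake can settle 20–25% below a repeatable half-hour value, even with excess solid, probably because weakly bound copper escapes as the framework collapses. Laboratories report mixed results, so the procedure must test for this.

I would shake triplicate suspensions and promptly filter small aliquots at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and at 6 and 24 hours. After plotting concentration to reveal any rebound, I would calculate q = (C₀ − Cₜ)V/m from the initial and late plateau concentrations, solution volume and initial sorbent mass. I would submit that value with its contact time, report any peak separately, and state whether diffraction shows that the solid is still ZIF-8.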